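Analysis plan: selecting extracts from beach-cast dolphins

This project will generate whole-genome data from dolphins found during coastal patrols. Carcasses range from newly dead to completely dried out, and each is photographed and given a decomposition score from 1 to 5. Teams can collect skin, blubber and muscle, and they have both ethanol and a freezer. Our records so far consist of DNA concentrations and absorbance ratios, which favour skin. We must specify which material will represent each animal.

High readings from skin arise because it is rich in DNA, and they can persist after exposure has broken that DNA into short pieces. Ranking by concentration could therefore select the more damaged extract, particularly in mummified animals, whose muscle has been sheltered.

For mummified carcasses (score 5), our first choice will be deep dorsal muscle, bagged without ethanol and frozen at −20 °C. We will collect enough for repeated extractions to allow for its small, variable yield. Skin will represent scores 1–3. At score 4, we will plan degraded-input libraries whatever the tissue. Any skin from scores 4–5 will be kept in 96% ethanol.

The advantage of muscle has not appeared in every laboratory, so we will measure DNA integrity numbers for both tissues by automated electrophoresis and let those decide. Integrity, amount and purity will each be checked against the provider's limits. Extracts below about 20 ng/µL will not be excluded on absorbance ratios alone, since these are unreliable in dilute samples. Shallow sequencing will establish how much of the DNA is dolphin.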